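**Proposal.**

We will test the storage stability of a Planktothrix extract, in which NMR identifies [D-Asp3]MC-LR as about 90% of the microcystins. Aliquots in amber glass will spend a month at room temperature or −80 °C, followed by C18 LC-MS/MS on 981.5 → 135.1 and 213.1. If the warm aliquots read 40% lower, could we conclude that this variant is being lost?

**Review.** The claim concerns one compound, while the signals are common to several. Such measurements can attribute a neighbour's behaviour to the target. In extracts dominated by MC-LR, coeluting isomers lacking an Adda backbone methyl can appreciably inflate a small [D-Asp3]MC-LR peak without upsetting its ion ratio.

That requires the isomers to be substantial relative to the analyte. Here an independent method shows that the analyte predominates. Even if every other microcystin were hidden in its peak and disappeared, that could not explain a 40% fall. The conclusion would be sound. Proceed with 135.1 as quantifier and 213.1 as qualifier.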